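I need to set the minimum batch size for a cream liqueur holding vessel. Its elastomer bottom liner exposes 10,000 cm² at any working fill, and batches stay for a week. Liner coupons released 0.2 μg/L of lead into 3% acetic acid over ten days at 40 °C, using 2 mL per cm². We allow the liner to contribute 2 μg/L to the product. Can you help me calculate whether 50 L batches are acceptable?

The calculation needs a release value in 50% ethanol first. Your acid figure gives a minimum of just 2 L, but acid is not a dependable upper bound for a creamy, alcoholic product. Certain elastomers lose over a hundred times more lead to ethanol, and the minimum volume rises in direct proportion. Nickel can also be much higher.

1. Cut fresh replicate coupons and place them separately in 50% ethanol and 3% acetic acid in polypropylene tubes. Keep 2 mL per cm², counting the cut faces.
2. Leave them for the full ten days at 40 °C, with blanks for both liquids.
3. Add ruthenium as an internal standard to the recovered liquids and dilute tenfold with 3.5% nitric acid. Remove ethanol by sonicating at 70 °C for 90 minutes, restore the volume and measure by ICP-MS, using the standard to correct dilution errors.
4. Derive each liquid's quantification limits from its own blanks. For every element, call the higher result C. Acid will often supply C for zinc and aluminium, while either liquid may supply it for lead.
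5. Estimate the product concentration as C × (10,000 ÷ V) ÷ 500, where V is the batch volume in litres and 500 cm²/L is the test ratio. The minimum volume is therefore 20 × C ÷ allowance, with both concentrations in μg/L.
6. Calculate that volume for each element and adopt the largest, repeating any measurement close to the deciding value.

For 50 L batches, lead must be no more than 5 μg/L in both test liquids. Your liner may achieve that, but no conversion factor can tell you in advance. The answer remains an estimate, because agreement between this simulant and real dairy products is not established for elastomers. If it rules out a batch size you need, measure release into the liqueur itself.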